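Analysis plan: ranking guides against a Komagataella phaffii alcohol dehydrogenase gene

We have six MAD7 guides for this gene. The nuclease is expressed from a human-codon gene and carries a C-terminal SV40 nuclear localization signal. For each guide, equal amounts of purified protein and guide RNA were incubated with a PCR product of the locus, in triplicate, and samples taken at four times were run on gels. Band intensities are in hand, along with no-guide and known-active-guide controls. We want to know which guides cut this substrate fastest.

The substrate is naked DNA in a tube, and the enzyme is added as purified protein. An SV40 signal is a liability when MAD7 is expressed inside K. phaffii, where it usually gives few mutants and where the host's Set7 signal should be chosen together with a validated coding sequence. These reactions involve neither nuclear import nor translation, so the standard cleavage analysis applies, and weak cutting will not be attributed to the tag or codons.

1. We will confirm that the no-guide substrate stays intact and that the control guide cuts.
2. After subtracting background from unsaturated images, we will calculate the cleaved fraction in each lane as the summed product intensity divided by the summed intensity of products and uncut substrate.
3. We will plot the mean and range of the triplicates against time.
4. We will rank guides at an early time, before the curves level off, and treat differences smaller than replicate scatter as ties.

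The ranking will describe cleavage in vitro, and will not be reported as an editing rate in cells.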